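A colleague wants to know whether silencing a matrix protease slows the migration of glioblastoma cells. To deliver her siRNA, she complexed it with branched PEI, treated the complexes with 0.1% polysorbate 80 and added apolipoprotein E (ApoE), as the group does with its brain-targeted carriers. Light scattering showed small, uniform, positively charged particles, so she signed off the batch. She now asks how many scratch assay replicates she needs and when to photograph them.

Replicate numbers can wait until she knows that the siRNA gets in. Polysorbate 80 anchors ApoE on solid nanoparticles, but it can reduce the uptake of electrostatic polyplexes to that of free siRNA. Unchanged migration would then say nothing about the protease.

Her quality check cannot exclude this. Inactive complexes can have normal size and charge, and even carry more ApoE. They may fall apart in medium, though that is unproven. Less surfactant is no clear remedy, since it can destabilize PEI complexes in buffer. She should remake the batch without any.

1. Calculate PEI mass in pg as pmol siRNA × nucleotides per duplex × N/P ratio × 43, starting near a nitrogen-to-phosphate (N/P) ratio of 7.
2. Add the PEI to siRNA in 10 mM HEPES, pH 7.2, and wait 30 minutes.
3. Add ApoE directly to 12.5 µg/mL for one hour at room temperature. This is a starting concentration to titrate against uptake.
4. Give cells 50 pmol labelled siRNA per well of a 24-well plate for 24 hours without serum. Include free siRNA and volume-matched uncoated polyplexes.
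5. Quench surface fluorescence with trypan blue and run flow cytometry.
6. Pellet a separate batch twice at 12,500 g for 10 minutes and run SDS-PAGE beside an ApoE standard. PEI may retain too little for Coomassie to detect.
7. Confirm knockdown of the protease against a non-targeting siRNA.

She should expect ApoE to add only a little uptake with PEI, possibly without useful silencing. In that case, a hydrophobic polymer is worth trying, because it can hold more ApoE and gain more from it. The evidence covers few materials and little variety of cells, so her own uptake and knockdown data should decide. Once the protease is measurably reduced, a pilot scratch assay will supply the timing and variance she needs.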